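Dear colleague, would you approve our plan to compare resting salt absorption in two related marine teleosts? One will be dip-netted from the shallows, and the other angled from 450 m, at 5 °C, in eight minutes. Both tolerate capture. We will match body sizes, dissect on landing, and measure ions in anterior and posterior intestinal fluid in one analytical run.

Reply: Your groups differ in how they are collected as well as in where they live. When one method can introduce surrounding material into the sample, its signature gets read as biology. Here only the deep species is dragged far through seawater, so it could show the steeper fall in salt and be wrongly judged the stronger absorber.

Even without a swim bladder, such an ascent probably forces seawater into the intestine, elevating anterior Na⁺, Cl⁻ and osmolality while diluting Mg²⁺. Please compare recovered fish instead. Hold most of each species in aerated seawater at its own habitat temperature, and sample from about nine days onward until values plateau. Withhold food and handling for at least the final four days. Keep a group of each dissected on landing, but use those only to assess the effects of capture.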